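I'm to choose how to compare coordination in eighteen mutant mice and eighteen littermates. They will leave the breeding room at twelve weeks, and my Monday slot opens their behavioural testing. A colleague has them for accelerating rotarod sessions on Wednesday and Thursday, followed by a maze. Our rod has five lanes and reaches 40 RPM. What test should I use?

Two experiments share animals and apparatus, which makes me think about effects that wane on repetition. Mood-inducing film clips, for unknown reasons, can sway people's choices far less in later rounds than in the first. With mice, a few accelerating sessions may let mutants learn enough to hide a deficit at fixed speeds, so that a null needs confirming in naive animals.

But practice can only affect what follows it. Monday is these animals' first test of any kind, so mine is already the naive cohort.

I'll use the ordinary fixed-speed rotarod at 20, 26 and 32 RPM, score latency to fall blind to genotype, and interpret the comparison as usual.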